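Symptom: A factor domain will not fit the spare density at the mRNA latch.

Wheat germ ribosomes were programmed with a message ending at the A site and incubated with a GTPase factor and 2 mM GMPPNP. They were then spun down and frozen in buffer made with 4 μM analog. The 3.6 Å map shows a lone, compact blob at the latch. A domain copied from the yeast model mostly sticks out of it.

The blob may be GMPPNP. An unfilled mRNA channel can hold a nucleotide from assembly despite pelleting, so the final recipe and the yeast model can both mislead.

Compare the blob with a nucleotide elsewhere in the map. If their sizes match, fit GMPPNP with its base stacked and its phosphates beside basic residues or magnesium. Cross-check it against other additives using half-maps. Report a good fit as a probable artifact of assembly at 2 mM, and leave a doubtful one out. This behavior is sparsely documented, so confirm it by omitting or swapping the analog.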